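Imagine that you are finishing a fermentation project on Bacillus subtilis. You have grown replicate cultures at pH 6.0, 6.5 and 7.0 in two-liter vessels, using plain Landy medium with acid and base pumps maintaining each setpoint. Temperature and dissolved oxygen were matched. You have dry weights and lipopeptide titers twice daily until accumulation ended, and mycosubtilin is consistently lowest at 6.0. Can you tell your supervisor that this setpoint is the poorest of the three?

Yes, you can. You would hesitate if these were flasks with MES at the acidic end and MOPS elsewhere, because 100 mM MES can depress lipopeptide production and pass for an effect of pH. You would then repeat the work with MOPS alone. But look at what held the pH here. The pumps did it, and the medium contained no MES. So make the ordinary comparison. Plot the time courses, judge the peak titers against the scatter among replicates, and report 6.0 as the poorest tested setpoint for mycosubtilin in this strain.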